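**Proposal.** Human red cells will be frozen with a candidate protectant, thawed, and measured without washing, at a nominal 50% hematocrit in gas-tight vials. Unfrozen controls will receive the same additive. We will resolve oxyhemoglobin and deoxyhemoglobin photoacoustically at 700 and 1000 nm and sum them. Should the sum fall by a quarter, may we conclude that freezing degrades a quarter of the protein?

**Review.** A shift in oxygenation might seem the obvious concern, but both forms are resolved and summed.

However, the comparison treats a signal as an inventory across a step that can redistribute the contents. Releasing pigment from scattering particles can change a dense sample's response, possibly by shortening light paths.

Thawed cells often rupture, so a protectant that fails to preserve membranes could be reported as failing to preserve protein.

With total hemoglobin fully conserved, concentrated blood still loses about 1% of its near-infrared photoacoustic estimate for each percent lysed. Your supposed result fits roughly a quarter of the cells bursting. Please assay total hemoglobin independently and spin a hematocrit. Prepare 0–30% lysis standards from each donor's control and its clarified lysate, including the protectant. If the total is preserved, convert the fractional drop from control into lysis with that curve, since the raw figure can overestimate by ten points or more at the high end.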